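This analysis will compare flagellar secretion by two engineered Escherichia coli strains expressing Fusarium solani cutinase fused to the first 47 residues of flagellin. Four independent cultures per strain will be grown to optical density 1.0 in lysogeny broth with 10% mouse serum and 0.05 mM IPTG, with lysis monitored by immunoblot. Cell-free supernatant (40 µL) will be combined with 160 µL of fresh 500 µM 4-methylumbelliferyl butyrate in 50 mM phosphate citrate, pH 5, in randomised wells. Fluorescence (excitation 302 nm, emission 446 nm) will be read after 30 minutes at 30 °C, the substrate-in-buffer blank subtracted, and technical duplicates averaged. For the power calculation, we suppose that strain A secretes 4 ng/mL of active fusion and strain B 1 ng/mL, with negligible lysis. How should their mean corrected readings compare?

I am measuring free 4-methylumbelliferone, so anything that cleaves the butyrate ester counts as signal. Could the bacteria or broth do that? With negligible lysis, little E. coli esterase should escape, autoclaved broth has no active enzymes, and spontaneous hydrolysis is slow at pH 5 and covered by the blank.

The serum worries me much more. Mouse serum is rich in carboxylesterase, which readily cleaves this kind of substrate. At roughly tens of micrograms per millilitre of serum, it would reach micrograms per millilitre in the medium, around a thousand times the cutinase concentration. Working at pH 5 will slow it, but is very unlikely to close that gap. If neither strain secreted anything, I would still expect strong fluorescence, possibly with substrate depletion, and the buffer blank would remove none of the serum's contribution.

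I therefore expect both corrected means to be high and nearly equal, with a ratio near 1 instead of 4, so a power calculation assuming a fourfold difference would mislead. I would omit the serum or, if it is essential, affinity-capture the fusion before assaying. Uninoculated serum medium and an empty-vector culture would reveal the background, but subtraction is unlikely to rescue so small a signal. I would then confirm that 1 and 4 ng/mL cutinase spikes are distinguishable before fixing the sample size.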